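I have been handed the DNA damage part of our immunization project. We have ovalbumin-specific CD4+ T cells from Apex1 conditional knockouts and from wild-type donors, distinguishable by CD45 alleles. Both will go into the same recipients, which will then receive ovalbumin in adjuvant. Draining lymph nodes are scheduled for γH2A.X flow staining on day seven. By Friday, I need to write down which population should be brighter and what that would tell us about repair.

A quick answer would put the knockout on top, and then mistake dim staining for healthy DNA. My prediction is wild-type above knockout, with more abasic sites and more apoptosis in the knockout.

My controls will be dividing hard, and that alone makes T cells strongly positive. The antibody detects kinase signaling at breaks and stressed forks. An abasic site has an intact backbone until something cuts it, and I am removing the main cutting enzyme. The mutants should also divide less and die more, leaving fewer active cells to stain. I cannot count on collapsing forks to make up the difference.

Here is what I need to do.

1. I will stain naive and two-day-activated wild-type cells to see how high normal staining goes.
2. I will transfer equal numbers of dye-labeled cells. On day seven, I will divide knockout intensity by wild-type intensity in each mouse, expecting less than one.
3. I will compare again at matched division number and DNA content. A vanishing gap would point to reduced cycling, while a remaining gap would make reduced repair signaling more plausible.
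4. I need extra recipients on days four to five, so that I can sort by genotype and division and measure abasic sites with an aldehyde-reactive probe. The excess should be greatest beyond two divisions. Without this measurement, I cannot interpret a dim stain.
5. I will measure cleaved caspase-3 and annexin V around day five. Weak γH2A.X with abundant lesions and apoptosis would indicate failed repair.
6. I will re-express Apex1. Full-length and redox-dead versions should restore division and clear lesions, and the endonuclease-dead version should fail.

Friday's note must say that the supporting evidence is small and that other labs have had mixed results, so I will check the direction in our first cohort. Lost incision, reduced cycling and selective death have not been disentangled, and any prediction for spleen would be an extrapolation.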